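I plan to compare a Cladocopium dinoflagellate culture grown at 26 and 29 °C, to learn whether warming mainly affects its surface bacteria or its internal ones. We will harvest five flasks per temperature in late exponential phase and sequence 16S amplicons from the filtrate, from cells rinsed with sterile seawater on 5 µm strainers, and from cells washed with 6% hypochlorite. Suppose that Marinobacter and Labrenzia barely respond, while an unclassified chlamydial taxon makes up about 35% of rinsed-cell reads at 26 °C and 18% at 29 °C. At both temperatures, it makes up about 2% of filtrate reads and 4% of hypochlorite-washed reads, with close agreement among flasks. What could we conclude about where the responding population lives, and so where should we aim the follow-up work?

The tempting reading is that the responding population lives on the surface, since it stays with rinsed cells and largely disappears after bleaching. However, known chlamydiae replicate only inside eukaryotic cells, so that reading needs testing.

Carryover from the medium is a poor explanation, because a taxon forming 2% of filtrate reads should not reach 35% without being selectively retained. Primer bias should act similarly across fractions. Extracellular infectious particles could adhere to the algae, but would still need a host to produce them. A contaminating protist retained on the strainer could be that host, although nothing stated suggests one.

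The weaker link is the assumption that hypochlorite removes only external DNA. At 6%, it could penetrate the algae and destroy internal DNA too, leaving reads dominated by resistant material or reagent contaminants. The unchanged 4% would then say little about the interior. Agreement among flasks does not exclude this, since all received the same treatment, and a clean surface sterility control would also pass if the interior had been damaged.

The fall from 35% to 18% is also relative and could reflect growth of other bacteria. Steady Marinobacter and Labrenzia shares make general dilution less likely, but do not establish the number of chlamydiae per alga.

The best reading is that a cell-associated, probably intracellular population declines in relative abundance with warming. Follow-up should therefore aim inside Cladocopium, with two safeguards: chlamydia-specific FISH with confocal sectioning of unbleached cells to establish host and location, and qPCR of chlamydial copies per unbleached algal cell at both temperatures. Inclusions within the algae are the expected result. Confidence is high for cell association, fairly high for an internal location, and moderate for a true decline in load, while bleach damage remains an inference.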